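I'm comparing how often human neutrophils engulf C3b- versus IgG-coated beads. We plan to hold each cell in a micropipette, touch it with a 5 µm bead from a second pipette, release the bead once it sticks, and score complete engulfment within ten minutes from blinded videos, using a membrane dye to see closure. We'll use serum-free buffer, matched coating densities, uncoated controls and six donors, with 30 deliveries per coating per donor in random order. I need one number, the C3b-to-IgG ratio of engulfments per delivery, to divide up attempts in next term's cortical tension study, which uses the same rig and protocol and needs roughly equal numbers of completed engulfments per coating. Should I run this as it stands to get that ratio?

Let's see what could make this ratio mislead you next term. The first thing I wonder about is adhesion, since C3b and IgG beads may stick differently, and engulfment per delivery needn't isolate the internalization step. But you're budgeting deliveries, and the same touch-and-release protocol applies in both studies, so any such difference should carry over.

Then there's the biology. In serum-free buffer, unprimed neutrophils may bind C3b beads yet engulf them poorly, and pipette suction or the ten-minute cutoff could penalize one coating more. That would matter for a general claim about the receptors. Here, the tension study has the same buffer, pipettes and cutoff, so those effects belong in your number.

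Could you mistake a deep cup for closure? The membrane dye addresses that, and blinding guards against favouring a coating. Random order spreads cell ageing across both coatings, while uncoated beads reveal background uptake.

So is there enough data? You'll have 180 deliveries per coating. If both succeed about half the time, counting error gives a 95% interval of roughly 20 to 25% either way on the ratio. At one success in five, it's about a factor of 1.5. Donor variation may widen that, though testing both coatings in each donor cancels some of it. That's adequate for roughly equal totals. If one coating hardly ever works, the ratio will be loose, but you'll have learned the important planning fact, that matching the totals would take a great many attempts.

Yes, run it as it stands, and divide next term's attempts in inverse proportion to the two success rates.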